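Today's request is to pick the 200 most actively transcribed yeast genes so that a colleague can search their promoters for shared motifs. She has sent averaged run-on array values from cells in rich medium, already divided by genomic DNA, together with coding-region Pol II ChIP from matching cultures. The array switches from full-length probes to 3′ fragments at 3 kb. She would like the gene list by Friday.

A quick sort would give her too many short genes, and her motifs might partly mark gene size. Even aligning the two probe groups would not rescue it, since within each group run-on declines with length faster than polymerase occupancy does. I will treat that extra decline as an assay artifact.

First I will turn both log2 datasets into z-scores across shared genes, keeping the run-on mean and standard deviation (SD). On each side of 3 kb, I need one lowess curve per assay against ORF length, starting at a 20% span. The run-on curve minus the ChIP curve is my bias. Then I can choose her 200 by (run-on z − bias) × SD + mean. I won't substitute individual ChIP values, because they include idle polymerases.

If the curves coincide, the original order can stand. Otherwise, I want the adjusted trend to follow ChIP without an extra step. This approach rests on one platform and on trusting ChIP's slope, so I will check whether Spearman correlation with H3K36me3 improves and tell her which genes changed places.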